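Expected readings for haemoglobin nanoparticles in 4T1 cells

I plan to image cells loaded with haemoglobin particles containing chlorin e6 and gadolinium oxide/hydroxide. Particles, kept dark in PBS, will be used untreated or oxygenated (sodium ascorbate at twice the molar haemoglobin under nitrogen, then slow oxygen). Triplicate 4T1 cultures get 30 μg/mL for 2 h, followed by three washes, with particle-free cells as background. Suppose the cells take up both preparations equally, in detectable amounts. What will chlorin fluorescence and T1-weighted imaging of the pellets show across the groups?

Fluorescence reports the chlorin e6 in the cells, while T1 brightening mainly reports their gadolinium. With equal uptake, the preparations would differ only if oxygenation changed the signal per particle.

Oxygen efficiently quenches chlorin's long-lived triplet state, but has little effect on its nanosecond fluorescence. Both preparations also spend two hours equilibrating with the same culture conditions, which removes any excess dissolved oxygen that might shorten T1.

Ascorbate could in principle affect the MRI reading, because reduction followed by oxygenation converts paramagnetic methaemoglobin into diamagnetic oxyhaemoglobin. For that to matter, haem iron would have to supply a large share of the relaxation. There are only four haems per protein, and even oxidised haem generally relaxes water much less effectively than gadolinium, so any change should be small.

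Both particle-treated groups should therefore show similar red cytoplasmic fluorescence and similarly brightened pellets on T1-weighted images. Particle-free cells should show only faint autofluorescence and a darker pellet.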